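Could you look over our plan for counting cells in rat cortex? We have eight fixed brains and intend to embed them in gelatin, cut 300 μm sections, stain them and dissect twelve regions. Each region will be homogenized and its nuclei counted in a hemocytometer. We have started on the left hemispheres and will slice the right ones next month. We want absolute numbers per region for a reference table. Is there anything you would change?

Please leave the right hemispheres unsliced, because you need them to measure recovery. Finely dissected sections of mouse cortex can yield roughly 25-30% fewer nuclei than intact tissue, even when every visible scrap is collected. Slicing both sides would hide any such shortfall.

1. Remove each right cortex whole and count it, using the same outer borders and white matter rule as on the left.
2. Pool the left pieces by region, homogenize in a known volume containing DAPI, and sample directly from the homogenizer.
3. For each rat, calculate F = right total / sum of left regions.
4. Multiply that rat's regions by F, then average across rats. Publish the raw values and factors too.
5. Confirm that F is similar among rats and that the right totals fit independent counts of the same structure. Corrected sums match by definition, so they provide no check.

Don't borrow the mouse factor of about 1.4, since your brains are larger, your sections thicker and your dissection coarser. State in the table that you assume symmetric hemispheres and equal proportional loss across regions and cell types.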